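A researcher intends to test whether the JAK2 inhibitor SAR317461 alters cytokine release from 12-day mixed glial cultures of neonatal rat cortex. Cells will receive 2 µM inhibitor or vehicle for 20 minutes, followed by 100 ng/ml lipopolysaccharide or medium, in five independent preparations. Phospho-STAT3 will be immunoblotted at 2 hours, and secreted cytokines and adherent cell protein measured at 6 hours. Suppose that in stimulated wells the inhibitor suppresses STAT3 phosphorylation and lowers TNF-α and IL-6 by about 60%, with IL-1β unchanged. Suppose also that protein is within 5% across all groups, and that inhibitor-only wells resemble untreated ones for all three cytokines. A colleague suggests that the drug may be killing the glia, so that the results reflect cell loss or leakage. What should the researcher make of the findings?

Consider what the glia go through. They take up inhibitor for 20 minutes and then meet LPS, which starts TNF-α and IL-6 transcription within the first hour. Secreted cytokines then feed back through JAKs to phosphorylate STAT3, so the two-hour blot catches that loop in action. By six hours, the cells have spent only a short time in drug and are still in the early secretory response.

For killing to explain a 60% fall, well over half of the producing cells would have to be lost, and early, before releasing much cytokine. Adherent protein within 5% rules out general loss on that scale. Microglia are a minority and make much of the TNF-α, so their selective death could be partly hidden by the astrocytes. However, stimulated microglia accumulate pro-IL-1β and release little of it without a second trigger. If they ruptured, IL-1β in the medium would tend to rise, and if they died before making it, it would tend to fall. Provided it is within the assay's range, unchanged IL-1β fits neither well. The quiet inhibitor-only wells add modest reassurance, and leakage would not readily lower TNF-α and IL-6 in any case.

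The cells may also experience more than JAK2 inhibition at 2 µM, where related kinases and other targets can be affected. Reduced phospho-STAT3 shows that the pathway is suppressed, but does not prove that JAK2 alone accounts for the cytokine changes. That limits the mechanistic wording without altering the drug's observed effect.

I would take the findings as a real, selective reduction in cytokine release, with cell death an unlikely explanation. You can report that SAR317461 suppresses STAT3 phosphorylation and lowers LPS-induced TNF-α and IL-6 by about 60% at six hours, without changing IL-1β or causing detectable cell loss, consistent with JAK2 inhibition.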